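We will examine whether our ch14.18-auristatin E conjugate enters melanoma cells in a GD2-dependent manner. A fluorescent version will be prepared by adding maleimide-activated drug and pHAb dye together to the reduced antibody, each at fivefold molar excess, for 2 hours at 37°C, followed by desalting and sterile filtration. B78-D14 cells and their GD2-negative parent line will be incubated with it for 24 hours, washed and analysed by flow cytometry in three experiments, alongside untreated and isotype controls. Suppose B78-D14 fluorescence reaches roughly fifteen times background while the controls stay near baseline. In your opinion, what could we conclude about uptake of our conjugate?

Dye and drug are added together, so with thiol-reactive pHAb they compete for the same cysteines, giving a mixture with varying numbers of each. This would mislead if the fluorescence came mostly from antibodies carrying no drug. However, reduction exposes up to eight thiols per antibody, and the two reagents are supplied in equal amounts, so most fluorescent molecules should also carry auristatin. Their drug load may be somewhat lower than that of the unlabelled conjugate, but that is unlikely to determine whether they enter through GD2.

The readout suits the question, because pHAb fluoresces weakly at the neutral cell surface and strongly in acidic vesicles. The near-baseline parent line and isotype control also make residual free dye, fluid-phase uptake and nonspecific sticking poor explanations for a fifteenfold signal.

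You could reasonably conclude that the conjugate enters B78-D14 cells in a GD2-dependent manner and accumulates in acidic endosomal or lysosomal compartments within 24 hours. Drug release and cell killing are separate questions that this assay does not measure.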